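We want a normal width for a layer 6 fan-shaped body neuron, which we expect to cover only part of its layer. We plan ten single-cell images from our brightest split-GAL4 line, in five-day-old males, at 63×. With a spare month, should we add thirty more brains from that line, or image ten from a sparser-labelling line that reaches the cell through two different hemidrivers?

Notice that your first option exposes every living specimen to the same marker. If a marker influences the structure it reveals, the baseline is already a treated one, and a larger sample only measures it more precisely. In a misshapen fission yeast mutant, a fluorescent actin reporter can partly correct cell shape, probably by altering actin dynamics, so even the untreated controls mislead.

Your driver occupies that position. The yeast can't tell us the direction, but in flies a split-GAL4 line can apparently cut arbors short. The evidence is one affected line, and toxicity is only suspected. If yours does this, you would confidently publish too small a width.

Take the second option, since no number of bright examples from one line establishes normal extent. Keep the reporter and protocol identical, recognise the cell by its soma, tract and other arbors, and divide arbor width by layer width. Also inspect the first line's multi-cell brains: if several known types are shorter there than elsewhere, that line is implicated. Accept partial coverage if both lines show it, and use the full extent if the second reveals one.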